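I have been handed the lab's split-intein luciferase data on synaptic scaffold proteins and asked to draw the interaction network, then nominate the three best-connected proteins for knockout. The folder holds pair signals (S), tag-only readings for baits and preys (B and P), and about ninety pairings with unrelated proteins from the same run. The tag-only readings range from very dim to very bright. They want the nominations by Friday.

My hubs depend on how I call edges. Raw light would make abundant proteins look connected. Dividing by B × P could make scarce ones into hubs instead, because background can grow less than proportionally with that product. I need the actual slope first. I'll check that the unrelated pairings span the candidates' range, fit log S = α + β·log(B × P) to them alone, and score everything as observed minus predicted log S. I'll draw edges where scores exceed those negatives' 95th percentile, and only then count connections.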